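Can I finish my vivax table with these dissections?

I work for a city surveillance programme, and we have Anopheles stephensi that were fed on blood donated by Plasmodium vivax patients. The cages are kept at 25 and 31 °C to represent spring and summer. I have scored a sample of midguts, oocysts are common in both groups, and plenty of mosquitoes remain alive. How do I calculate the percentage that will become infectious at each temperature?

Best answer: Reporting oocyst percentages could greatly exaggerate your summer figure, since established infections can still fail in the heat. With falciparum in laboratory Anopheles gambiae, almost all reach the glands in mild conditions, but success plunges beyond 28 °C, to around 15% at a steady 30 °C. Your species may differ, so measure this yourself. Dissect glands from 10–60 remaining mosquitoes daily per temperature until prevalence stops climbing. Report that plateau as the infectious fraction, then divide it by oocyst prevalence to get conversion. Give conversion its own column, apart from establishment and timing.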